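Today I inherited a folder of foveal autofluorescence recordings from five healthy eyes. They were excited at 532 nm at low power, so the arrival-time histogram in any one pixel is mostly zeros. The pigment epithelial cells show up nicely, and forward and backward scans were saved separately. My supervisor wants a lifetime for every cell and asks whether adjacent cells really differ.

The usual route is to fit pixel kernels and average the results within each cell, but averaging keeps whatever bias those sparse fits have. They may miss much of the slow tail.

I'll instead outline complete cells, trim one-pixel borders, and add up their raw histograms. Each sum with at least 300 photons gets one maximum likelihood biexponential fit, giving τm = a₁τ₁ + a₂τ₂ with normalized amplitudes.

I should expect longer lifetimes this way, even if both routes fit well. The tail explanation is unproven, and other groups' findings are mixed, so I'll measure the paired difference here. Thinning the sums to kernel counts and trying a Bayesian estimator will tell me what the gap depends on.

For adjacent cells, it is tempting to compare τ₂, but single components repeat badly even after pooling. I'll use phasors, the photon-weighted averages of cos(ωt) and sin(ωt), where ω is 2π times the pulse rate. I'll trust a difference more if it appears in both scan directions.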